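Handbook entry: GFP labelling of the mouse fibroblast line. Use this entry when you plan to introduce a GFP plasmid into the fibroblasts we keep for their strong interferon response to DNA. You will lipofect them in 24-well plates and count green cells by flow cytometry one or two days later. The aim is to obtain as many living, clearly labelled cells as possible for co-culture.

The percentage of positive cells can rise when you add less plasmid. In PC-3, a human line that reacts strongly to foreign DNA, a tenth of the standard dose with unchanged lipid takes it from about 40% to about 70%. That holds for Lipofectamine LTX and an EF1α-GFP plasmid. A low dose is therefore the best bet for our fibroblasts, but needs checking in them.

1. Seed all wells on one plate, so that every dose gets the same handling.
2. Prepare complexes with 1, 0.25 and 0.1 µg plasmid per well. Running only the customary 1 µg would hide any cells it costs you.
3. Give every well the full lipid volume, because any benefit may depend on having more lipid per unit of DNA.
4. Omit carrier and empty vector, since replacing the missing DNA may undo the improvement.
5. At 24 to 48 hours, record percent positive, brightness and viable count. A higher percentage need not mean brighter cells.
6. Adopt the dose that yields the most living cells bright enough to recognise in co-culture.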